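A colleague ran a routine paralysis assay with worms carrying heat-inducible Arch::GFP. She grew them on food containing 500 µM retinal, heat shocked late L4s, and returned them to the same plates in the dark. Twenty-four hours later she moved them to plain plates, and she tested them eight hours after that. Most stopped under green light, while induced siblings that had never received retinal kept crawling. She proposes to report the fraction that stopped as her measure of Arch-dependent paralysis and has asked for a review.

Such responses arise when Arch binds dietary retinal and then silences cells under light. Moving worms to plain food causes trouble when it happens at or soon after heat shock, because free retinal seems to run low in about 6 hours and Arch needs about 12 to become fully effective. Her worms, however, stayed on retinal for a full day after induction, so the protein was loaded before transfer. Bound retinal lasts at least another day, comfortably covering her eight hours. She should report the fraction as planned, alongside her control.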